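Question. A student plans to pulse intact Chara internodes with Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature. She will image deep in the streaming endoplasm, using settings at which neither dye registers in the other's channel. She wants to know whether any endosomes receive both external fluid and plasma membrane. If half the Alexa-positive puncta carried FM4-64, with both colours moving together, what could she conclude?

Model answer. Bleed-through is the obvious objection, but her settings exclude it.

More subtly, both probes must cross a barrier, and whatever a probe fails to reach scores as negative. Antibodies, for example, miss the hepatitis E capsid when a membrane wraps it, so positive sera look inactive. Chara's wall probably delays the dyes unequally, leaving some endosomes with one colour and creating an appearance of sorting. Measuring the true extent of overlap therefore calls for loading both together on ice for 45 minutes before warming.

However, this error misleads only when a conclusion rests on missing label or on the exact proportion. Hers rests on label that is present, and late arrival cannot create double-labelled endosomes. She can keep the ordinary warm pulse and conclude that some endosomes receive both fluid and membrane.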